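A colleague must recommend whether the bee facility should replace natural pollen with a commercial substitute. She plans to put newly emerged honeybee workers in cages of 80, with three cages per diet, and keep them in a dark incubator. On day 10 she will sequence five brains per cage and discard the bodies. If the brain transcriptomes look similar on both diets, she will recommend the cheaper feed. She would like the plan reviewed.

The bodies she means to discard hold the information needed to interpret the brains. By day 8, workers caged together at one age have separated into nurse-like and forager-like states, even in constant darkness. The list of brain genes differing between states is roughly ten times as long as the list for gut microbiota treatments. Cages also vary beyond chance in their forager-like share. With three per diet, an accidental imbalance could make a good substitute look different from pollen, or make a poor one look equivalent.

Why would bees reared alike diverge? They probably mature at different rates, although feeding, hive or cage differences may account for some of the genes. Her decision doesn't rest on the explanation, since uneven sampling could mislead her in any case.

I recommend these changes.

1. Spread each diet over many cages and choose bees randomly, including extras.
2. Collect nurses and returning pollen foragers from the hives supplying the workers.
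3. Take body weights, gut weights and blind hypopharyngeal gland scores. Forager-like bees tend to be lighter and have more degenerated glands, which makes these useful supporting evidence.
4. Save every brain and its labeled carcass at −80°C.
5. Immerse the gutted thorax and abdomen in hexane for ten minutes, evaporate to about 100 µL, and analyze the cuticular hydrocarbons by GC–MS.
6. Group relative peak areas with Euclidean distances and Ward's criterion. If caged bees are divided between the nurse and forager references, the samples mix states.
7. In that event, first try a small set of brains chosen after classification, with states balanced between diets.

That last step is kept small because its value hasn't been demonstrated, and if diet itself changes state, balancing removes part of the effect she cares about. She should therefore report each diet's forager-like share from the random sample too. I would approve the plan once it includes more cages and keeps the bodies.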